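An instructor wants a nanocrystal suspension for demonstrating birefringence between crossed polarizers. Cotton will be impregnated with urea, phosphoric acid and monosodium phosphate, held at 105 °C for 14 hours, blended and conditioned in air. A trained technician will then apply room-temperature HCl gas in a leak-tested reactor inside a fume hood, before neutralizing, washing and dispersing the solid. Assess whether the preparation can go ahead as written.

Model answer: Handling a corrosive gas is the obvious concern, but the trained operator and contained apparatus address it.

The weakness is that two treatments are joined with only a short heating to remove the first one's surplus chemicals. A substrate's known tolerance of a reagent applies to the clean substance, and cannot be assumed while those chemicals remain.

Clean cotton withstands HCl gas, but this cotton will probably retain most of its urea. Such undercured material becomes black almost at once, even if it appears white and dry. Urea or its decomposition products seem to be involved, by an unknown mechanism. Washing does not reverse the change, so the instructor would lose the pale suspension needed to transmit light.

The plan needs a cure whose end is decided by weighing. The instructor should record the starting dry solids and allow about three days at 105 °C with ventilation. The mass should be followed through its linear fall until it is nearly constant, close to the starting solids less the urea. Heating should then stop, to limit browning. The technician should expose a small sample first, and proceed with the bulk only if that sample does not blacken.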